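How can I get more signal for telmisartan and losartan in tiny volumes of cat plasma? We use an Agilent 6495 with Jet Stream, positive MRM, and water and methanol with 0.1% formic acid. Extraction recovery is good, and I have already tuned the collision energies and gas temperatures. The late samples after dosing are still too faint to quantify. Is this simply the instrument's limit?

Replace the formic acid with 1 mM ammonium fluoride, and keep monitoring [M+H]+. Despite fluoride's reputation as a negative-mode additive, it can lift most sartans roughly tenfold on Jet Stream. The benefit depends on compound class, and acidic herbicides and perfluorinated acids change comparatively little.

Evidence for that size is limited, so verify it for both drugs. Inject a 5 ng/mL standard several times with each additive, flushing well between them and using wide windows. Divide the mean areas, fluoride over formic acid, and check that the weaker transition's signal-to-noise ratio improves too.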